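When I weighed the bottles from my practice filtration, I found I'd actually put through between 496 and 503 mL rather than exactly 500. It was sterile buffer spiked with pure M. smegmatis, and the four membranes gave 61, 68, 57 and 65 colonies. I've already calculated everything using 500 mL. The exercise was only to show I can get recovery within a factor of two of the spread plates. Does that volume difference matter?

No, it doesn't matter, and you can keep your calculations at 500 mL. Your largest deviation was 4 mL, or 0.8%, which is about half a colony per membrane and negligible against a factor of two.

Your replicates also agree well. They average about 63 colonies, and chance alone gives a standard deviation of about eight at that level, so 57 to 68 is entirely normal.

If the spread plates predict between about 32 and 125 CFU per 500 mL, you have met the target. Note in your write-up that volumes were 496 to 503 mL by weight and that you used the nominal 500 mL.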